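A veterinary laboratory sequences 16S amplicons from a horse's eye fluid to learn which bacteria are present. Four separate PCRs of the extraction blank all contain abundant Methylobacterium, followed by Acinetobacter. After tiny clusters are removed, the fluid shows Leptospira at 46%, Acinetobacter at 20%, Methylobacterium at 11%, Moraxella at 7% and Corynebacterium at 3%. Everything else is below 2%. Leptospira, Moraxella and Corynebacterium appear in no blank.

**Why not report all three genera missing from the blanks?**

Most reagent contaminants supply around one template per reaction or fewer. Pipetting can therefore deliver one to the specimen's tube and none to four blanks. Subtracting the blanks leaves these chance arrivals looking genuine.

**What should the report say?**

The blanks share dominant contaminants, so take each blank's five most abundant and find which ranks highest in the fluid. That is Acinetobacter, at 20%, even though Methylobacterium leads the blanks. Accept anything higher, which here means Leptospira. Exclude anything below 0.2 × 20% = 4%, including Corynebacterium. Between 4% and 20%, a genus is likely present only if every blank lacks it, as with Moraxella. The multiplier has limited validation and should be checked locally with a diluted, staggered mock community.

**What would change if the blanks shared no dominant contaminant?**

There would be no reliable level to compare against. If qPCR showed a low load, the laboratory should amplify the extract several times and report only reproducible genera not explained by controls.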